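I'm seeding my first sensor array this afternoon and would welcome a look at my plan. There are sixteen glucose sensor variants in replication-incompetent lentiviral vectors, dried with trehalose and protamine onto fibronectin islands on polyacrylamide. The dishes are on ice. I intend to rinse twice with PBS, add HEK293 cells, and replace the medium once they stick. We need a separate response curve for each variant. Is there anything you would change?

Drop the PBS rinses and that medium change. Left alone, the vector largely stays on its island, while washing may shift it or newly attached cells onto neighbours and blend your curves. Add the suspension gently, rest the dish for half an hour at room temperature, and ease it into the incubator with its original medium. Leftover cells cannot colonise the bare gel.

Only one laboratory's qualitative observations support this, so test your original plan on a spare dish and compare how often cells on vector-free islands light up.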